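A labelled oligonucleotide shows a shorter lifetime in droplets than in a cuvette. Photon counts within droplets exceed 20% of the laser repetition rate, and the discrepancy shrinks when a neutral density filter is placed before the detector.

This is almost certainly photon pile-up. The detector and timing electronics generally record only the first photon after each pulse, so at high rates later photons are lost and the decay looks too fast. A filter before the detector leaves the sample's illumination unchanged, so the improvement points to detection rather than photochemistry.

Reduce the rate within droplets to about 1 to 2% of the repetition rate, which is 400,000 to 800,000 counts per second at 40 MHz. Judge this from the bursts, because the dark oil between droplets makes the average misleadingly low. Lowering the laser power is usually best, as it also reduces bleaching. Attenuate optically, since changing a diode's drive current can alter its pulse shape. Pool more droplets to recover the photon count.

To confirm, measure at several attenuations and plot lifetime against count rate. It should level off at the cuvette value. If a gap remains, measure the same solution as a puddle on a coverslip. A short lifetime there suggests an instrument or fitting difference, so remeasure the instrument response at a low rate. A normal one suggests the oligonucleotide is interacting with the droplet interface.

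Existing data may be rescued with a pile-up correction, such as the Coates method, using only the pulses that fell within droplets. Check it against a low-rate run, and remeasure if they disagree.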